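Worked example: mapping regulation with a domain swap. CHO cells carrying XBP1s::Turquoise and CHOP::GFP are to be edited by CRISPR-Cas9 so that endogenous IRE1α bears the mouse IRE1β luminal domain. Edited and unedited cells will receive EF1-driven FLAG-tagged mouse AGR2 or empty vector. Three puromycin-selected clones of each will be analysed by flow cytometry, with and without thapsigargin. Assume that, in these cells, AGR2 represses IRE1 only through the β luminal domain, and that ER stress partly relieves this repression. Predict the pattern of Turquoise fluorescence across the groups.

Turquoise reports XBP1 splicing by IRE1, whereas CHOP::GFP mainly reports the separate PERK branch. The chimera keeps the kinase and RNase of IRE1α, so the swap changes what controls the enzyme while preserving its output. CHO cells are not goblet cells and have essentially no AGR2 of their own, so the β luminal domain lacks its repressor unless the transgene supplies it.

EF1 is a strong promoter, so could repression simply reflect too much AGR2? AGR2 is naturally very abundant in the goblet-cell ER, making a large excess unlikely, and the unedited cells receive the same construct, which would expose any general damping of ER stress. Moreover, β-specific repression is our premise for these cells. Expression level may alter its depth from clone to clone, but will not change its direction.

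Unedited cells should therefore show low Turquoise at rest and a strong rise with thapsigargin, with the same values whether they carry AGR2 or empty vector. Edited cells with empty vector should show elevated Turquoise even at rest, with probably only a modest further rise on thapsigargin. Edited cells with AGR2 should show markedly lower resting Turquoise. Thapsigargin will raise it, but because relief is partial, it will remain below that of thapsigargin-treated edited cells with empty vector.

AGR2 thus lowers Turquoise only in the edited cells, which maps its action to the β luminal domain.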